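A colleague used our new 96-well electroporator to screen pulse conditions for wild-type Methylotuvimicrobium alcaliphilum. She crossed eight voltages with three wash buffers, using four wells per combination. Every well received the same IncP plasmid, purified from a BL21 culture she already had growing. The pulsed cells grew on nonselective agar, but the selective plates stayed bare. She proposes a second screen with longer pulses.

The screen says little about pulse conditions, because every well shared a likely cause of failure. BL21 has Dam but naturally lacks Dcm, and plasmid without Dcm methylation may not transform this species at all. She should prepare it in Dam⁺ Dcm⁺ DH10B before screening again. Since the concern about BL21 is inferred from its genotype, a few wells should receive the old DNA for comparison. Should the fresh DNA also struggle, the recipient's native plasmid may be opposing the IncP vector, an obstacle that conjugation would face too.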